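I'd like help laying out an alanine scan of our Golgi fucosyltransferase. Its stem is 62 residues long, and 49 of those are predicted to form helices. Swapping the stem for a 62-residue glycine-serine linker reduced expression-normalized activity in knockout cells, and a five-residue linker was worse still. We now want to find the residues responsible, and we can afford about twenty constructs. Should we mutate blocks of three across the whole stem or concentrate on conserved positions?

The usual approach treats the equal-count linker as a length control and proceeds to mapping, but that linker also changed the geometry. Helices cover about 1.5 Å per residue, compared with 3.5 Å for extended chains. One of your linkers may be too long and the other too short, leaving no essential residues to find.

Spend one construct on an intermediate first. Multiply the 49 helical residues by 1.5, divide by 3.5 and add the other 13 to get 34. This rule is unvalidated, so reserve two more constructs for neighboring lengths.

Run it beside wild type and both existing linkers. Measure cellular fucosylation, Golgi versus endoplasmic reticulum localization, and activity per enzyme, counting fragments likely to include the complete catalytic domain.

Let the strongest replacement decide the project. If it rescues fully, cancel the activity scan, because the sequence is dispensable in that assay. If nearby lengths also fall short, test a soluble stemless enzyme and delete helices individually. Then scan any implicated helix, starting with its conserved positions.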